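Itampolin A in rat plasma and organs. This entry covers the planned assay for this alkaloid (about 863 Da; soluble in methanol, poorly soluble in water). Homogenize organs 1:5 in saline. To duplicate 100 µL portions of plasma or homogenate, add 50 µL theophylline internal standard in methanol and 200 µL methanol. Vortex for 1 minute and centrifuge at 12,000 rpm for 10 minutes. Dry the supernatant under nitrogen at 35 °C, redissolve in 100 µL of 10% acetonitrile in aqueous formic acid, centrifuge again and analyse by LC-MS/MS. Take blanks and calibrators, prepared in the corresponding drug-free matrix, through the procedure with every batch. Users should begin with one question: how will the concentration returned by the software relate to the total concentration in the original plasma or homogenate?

Methanol makes up about 70% of the precipitation mixture, which denatures proteins and releases bound drug into a solvent that dissolves it well. The extract therefore represents bound and free drug together.

The step that deserves thought is redissolving a poorly water-soluble compound in only 10% acetonitrile, since some could stay on the tube or leave with the second pellet. However, amounts are small (1 µg/mL is only about 1.2 µM), and the acid favours dissolution of a basic alkaloid. More importantly, calibrators undergo the same step in the same matrix, so any proportional loss is built into the calibration slope, as is the matrix's usual effect on ionization. A solubility ceiling would reveal itself by flattening the top of the curve. Theophylline corrects for volume and injection differences.

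Within the calibrated range, the reported value therefore estimates total concentration in the original plasma or homogenate directly, with no recovery correction. For concentration per gram of organ, multiply the homogenate value by the homogenization dilution factor.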